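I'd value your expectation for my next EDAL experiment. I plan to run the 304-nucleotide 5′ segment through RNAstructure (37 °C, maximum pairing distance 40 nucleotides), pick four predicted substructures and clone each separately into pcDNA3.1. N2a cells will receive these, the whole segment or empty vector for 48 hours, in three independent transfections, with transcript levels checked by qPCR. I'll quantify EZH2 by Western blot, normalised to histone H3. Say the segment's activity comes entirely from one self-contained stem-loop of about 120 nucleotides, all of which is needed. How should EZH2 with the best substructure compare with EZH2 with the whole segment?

I'd expect even your best substructure to leave EZH2 at about the empty-vector level, with only the whole segment showing the effect.

My first thought is that predicted folds can differ from real ones. Often that only blurs a boundary, but here the settings guarantee a mismatch. A 120-nucleotide stem-loop is closed by pairs between bases nearly 120 positions apart, and you're forbidding any pair spanning more than 40. RNAstructure therefore cannot return the active element. It will fill that region with short local hairpins and unpaired stretches, perhaps including the true tip.

If you clone those as your substructures, each will be roughly 40 nucleotides or less. Since all 120 are needed, a piece won't give even partial activity. You could get lucky with a long fragment that groups several hairpins and covers the whole element, but the prediction gives you no reason to cut there.

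The qPCR wouldn't warn you, because the fragments could be well expressed and still inactive. You might then conclude that activity needs several domains working together, when you had simply cut one apart.

So I'd refold with no distance limit, which is easy for 304 nucleotides, and cut outside the long, well-supported stems. As insurance against a wrong fold, 180-nucleotide windows starting about every 40 nucleotides would put any 120-nucleotide element intact in at least one construct. That one should roughly match the whole segment at similar expression.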